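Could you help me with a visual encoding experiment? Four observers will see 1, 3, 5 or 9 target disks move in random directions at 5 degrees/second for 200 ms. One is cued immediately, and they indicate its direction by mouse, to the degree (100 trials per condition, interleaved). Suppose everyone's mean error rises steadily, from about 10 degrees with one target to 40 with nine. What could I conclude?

The single-target error of 10 degrees includes basic perceptual and mouse-pointing noise. Pointing demands are the same at every set size, and interleaving spreads practice and fatigue evenly, so neither explains the rise. The immediate cue also leaves little time for forgetting, although selecting and reporting the target still require brief storage.

What mean error cannot readily tell you is how performance fails. Random guesses average 90 degrees of error, so 40 degrees could come from uniformly coarser estimates, or from roughly 60% of trials at the original precision and 40% guesses. Reporting the wrong disk would contribute too. A steady rise, already present at three targets, argues against perfect retention up to a limit of four or so, but separating these contributions requires the error distributions.

You could conclude that, in these observers, the direction information available per target falls as target number increases, even without an imposed memory delay. That supports a limit arising at encoding or immediate readout, without establishing a fixed number of slots.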